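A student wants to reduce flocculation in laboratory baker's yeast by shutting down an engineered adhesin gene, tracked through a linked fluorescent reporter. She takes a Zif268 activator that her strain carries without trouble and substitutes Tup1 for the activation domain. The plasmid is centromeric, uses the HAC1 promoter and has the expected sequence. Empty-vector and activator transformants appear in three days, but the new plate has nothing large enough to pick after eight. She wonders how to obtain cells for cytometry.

Plates like hers arise when the introduced protein stalls growth, so cells can take up a correct plasmid and still fail to form useful colonies.

**Question 1. Why might only the repressor be harmful?**

A site of length L occurs about 2G/4^L times in a genome of size G. For nine bases and 12 million base pairs, that is roughly 90 matches. Stray activation may be tolerated, but silencing one essential gene could stop division. This explanation is inferred, and the binding has not been mapped.

**Question 2. Should she change the promoter or try the Sin3 C-terminus?**

Neither is a dependable rescue. HAC1 is already about tenfold weaker than TEF1, still weaker expression is unproven, and Zif268–Sin3 can cripple growth too.

**Question 3. What should she build?**

She should fuse TetR, an SV40 nuclear localisation linker and Tup1, keep the HAC1 promoter, and insert four 19-base tet operators into the adhesin promoter. After confirming normal colony growth, she should compare fluorescence against that modified promoter without repressor.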